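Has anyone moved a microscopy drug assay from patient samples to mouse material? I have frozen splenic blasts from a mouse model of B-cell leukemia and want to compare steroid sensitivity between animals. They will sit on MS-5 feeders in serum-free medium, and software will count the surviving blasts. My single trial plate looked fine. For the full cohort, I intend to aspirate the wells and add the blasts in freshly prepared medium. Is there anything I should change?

Replacing the medium and trusting one good pilot leaves you exposed to intermittent feeder detachment. Primary human leukemia cells added in fresh serum-free medium can pull stroma into clumps that defeat segmentation, and even aliquots of one sample differ. In your cohort, that could masquerade as variation between mice.

I would suspend the blasts in feeder-conditioned medium. Rinse spare dishes of MS-5 at about 70% confluence with PBS and give them serum-free screening medium for three days. Seed the assay feeders directly in fresh screening medium one day before thawing. On the day, centrifuge the dish medium and use the supernatant straight away, undiluted. Skip the aspiration and gently add half the existing well volume, making one third conditioned medium. Dose after 24 hours and image 72 hours later.

Support for this is modest and comes from human leukemia on one feeder line. Try several mouse samples both ways, looking for less detachment and for matching potencies where both layers survive. Keep inspecting cocultures before dosing and at readout, and repeat badly detached screens.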